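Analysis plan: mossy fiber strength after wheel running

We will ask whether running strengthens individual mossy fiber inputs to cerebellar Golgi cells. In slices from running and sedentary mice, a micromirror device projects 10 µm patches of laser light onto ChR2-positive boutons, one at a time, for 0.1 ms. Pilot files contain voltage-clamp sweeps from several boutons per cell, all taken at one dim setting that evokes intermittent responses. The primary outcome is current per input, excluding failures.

The pilot sweeps will not supply this outcome. A terminal lit near threshold can give delayed, miniature-sized events, understating its strength two- to threefold. Because thresholds vary widely, a group difference in opsin expression could then pass for plasticity.

Each bouton will instead receive its own ascending series of energies (power × duration), starting below threshold, with 80–100 sweeps each. We will detect events for at least 10 ms after the flash and plot failure rate, success amplitude, latency and latency SD separately. Sites will be aligned by dividing energy by the midpoint of a sigmoid fitted to mean response.

Only plateau amplitudes will enter the group comparison. The working energy will be the lowest at which success amplitude and failure rate have leveled off and latency is short and steady. At that energy, we will shift the patch in 2 µm increments and require the response to disappear within about one patch width.

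Laboratories disagree about whether threshold responses are undersized, so we will report the ratio of threshold to plateau amplitude in both groups.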